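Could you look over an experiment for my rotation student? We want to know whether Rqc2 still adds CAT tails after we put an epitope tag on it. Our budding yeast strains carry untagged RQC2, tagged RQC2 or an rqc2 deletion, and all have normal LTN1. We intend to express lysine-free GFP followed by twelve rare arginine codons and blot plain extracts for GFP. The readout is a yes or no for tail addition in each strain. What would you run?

A hasty reading could call the tagged Rqc2 inactive because the top of its lane is empty. With this reporter, that region will be empty in the untagged strain too. Your answer lies just above the monomer, and your construct is suitable for finding it.

Reporter choice needs more care when the aim is to measure aggregates in cells with intact quality control. Lysine-free GFP stalled at rare arginine codons shows none in plain extracts. You are asking only about tail addition, however, and its tails are readily visible. Removing the lysines takes away the sites that Ltn1 normally ubiquitylates, which allows tailing with LTN1 present.

1. Check the plasmid sequence to confirm that everything translated before the stall is free of lysines, including any tags and junctions.

2. Put the reporter into all three strains. In the untagged and deletion strains, also express its lysine-containing version and controls that stop before the arginine codons.

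3. Grow and harvest the cultures under matching conditions. Prepare plain extracts, boil them in SDS and load equal amounts on a gel that resolves the region around the GFP monomer.

4. Blot for GFP, using the stop control as a guide to where untailed protein runs.

5. Read the reference lanes first. The lysine-free stalling reporter should give a smear just above the monomer in the untagged strain. That smear should be absent from the deletion strain and the stop control.

6. Read the tagged strain against those lanes. The same smear means that tagged Rqc2 adds tails. A lane resembling the deletion means that tailing is undetectable. Repeat with independent transformants.

Report the outcome as tail addition, without drawing conclusions about aggregation. You need neither a new reporter nor a proteasome inhibitor, so have your student proceed with the GFP construct.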